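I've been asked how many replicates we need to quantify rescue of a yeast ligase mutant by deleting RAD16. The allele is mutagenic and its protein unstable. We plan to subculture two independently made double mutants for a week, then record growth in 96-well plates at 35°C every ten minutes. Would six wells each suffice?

Every well would inherit a long history of growth with a defect, and such histories favour cells that have got round it. I remember that edited cells fade from polyethylenimine-transfected cultures, probably because neighbours spared the toxicity divide faster.

My winners could be cells with more ligase. Extra wells would only tighten the error bars around an inflated rescue, and both strains face the same pressure.

Before choosing a number, I need to know whether they have regained the protein, perhaps through suppressors. I'll shift the actual assay cultures, the single mutant and wild type to 35°C for three hours and blot with a loading control. If ligase is back, I won't attribute rescue to the pathway. Otherwise, I'll take replicates from fresh tetrads.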